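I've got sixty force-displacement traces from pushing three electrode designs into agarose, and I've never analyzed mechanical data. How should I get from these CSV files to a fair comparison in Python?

Reduce each trace to a few numbers, then compare those between designs. You only need pandas, NumPy, SciPy and matplotlib.

1. Make a table listing each file's design, probe, gel batch and speed. Compare only runs with matching speed and gel concentration.
2. Load with pandas.read_csv, standardize units and sign, and separate insertion from withdrawal. Plot everything, noting slips or buckling before excluding anything.
3. Subtract the baseline measured before contact, using a fitted line if it drifts.
4. Set zero depth where force first stays above about five baseline standard deviations. Check by eye, since sharp tips can trigger late.
5. Extract puncture force (scipy.signal.find_peaks with a prominence threshold), slopes before and after puncture (numpy.polyfit), force at a common depth, and work to that depth (scipy.integrate.trapezoid). Choose your main measure before comparing, and avoid smoothing away peaks.
6. Use numpy.interp to put traces on one depth grid, then plot each design's mean over its faint individual curves. If some plateau and others climb, report the counts and plot separate means, since one design can cut either straight cracks or conical ones that compress the gel. Friction also causes climbing and results vary between labs, so check withdrawal force and film dyed cracks before naming a cause.
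7. Average repeats per probe, because twenty insertions of one probe are still one specimen. Compare designs with Welch's t-tests and Holm correction, reporting differences with 95% confidence intervals. With several gel batches, use a statsmodels mixed model that includes batch and probe.

Get this working on three files before looping over sixty. Finally, plot your main measure against run order to catch drying gel or dulling tips.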